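When do more replicates stop helping? Neuroscientists ask which layer of a neural network best matches a brain region's responses to sound. The winner can hold across groups of listeners, yet change with the comparison metric, because one metric reweights the network's features and another doesn't. Extra listeners are unlikely to close that gap.

Vaccine researchers compare how strongly rabbit antibodies inhibit parasite growth. An identical vaccine can give different potencies in different cohorts, for unknown reasons, and no amount of reassaying one cohort reveals it. In both fields, the repeats share something that contributes much of the uncertainty.

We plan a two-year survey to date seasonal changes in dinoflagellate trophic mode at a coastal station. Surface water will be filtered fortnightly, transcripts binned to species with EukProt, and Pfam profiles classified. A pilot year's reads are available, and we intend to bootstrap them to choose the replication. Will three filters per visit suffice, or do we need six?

The filters resemble the listeners or rabbits, while EukProt stays constant like the metric or cohort. Bootstrapping will capture read-sampling noise and none of the dependence on the reference. We could pay for six filters and obtain a precise date for a switch that another database erases. Fortunately, whereas a new cohort needs new animals, a new reference needs only computing time.

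The binning database can determine whether these organisms appear to switch at all, probably because missing reference genes are read as absent expression. Before fixing the budget, bin the pilot against PhyloDB too, with identical settings. Note any shared source transcriptomes, which make agreement less informative. Plot both sets of calls, separating disagreement from insufficient data, and compare each bin's photosynthetic and digestive pathway expression across months. For shifts that survive both checks, choose replication from the variation between filters. Where the databases conflict, compare the bins' contigs and put the money toward feeding measurements.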